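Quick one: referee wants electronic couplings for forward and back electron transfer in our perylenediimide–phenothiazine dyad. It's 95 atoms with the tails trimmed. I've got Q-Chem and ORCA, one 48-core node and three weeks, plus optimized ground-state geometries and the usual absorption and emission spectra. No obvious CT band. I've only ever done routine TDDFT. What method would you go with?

I'd use TDDFT with fragment charge difference (FCD) in Q-Chem. It is a small step from routine TDDFT, needs no observed CT band, and should take days on your node.

Use ωB97X-D/def2-SVP with the Tamm–Dancoff approximation, about ten singlets and PCM for your solvent. Set STS_FCD to true and define the fragments with STS_DONOR and STS_ACCEPTOR, reordering the atoms first so each fragment is contiguous. Identify the bright perylenediimide state and the CT state from natural transition orbitals, adding roots if necessary. The coupling between those two governs forward transfer, and that between the CT and ground states governs back transfer.

If local excitations lie within a few tenths of an eV of the CT state, mixing can inflate the two-state back transfer coupling. It doesn't always, so check with multistate FCD, treating the ground, local and CT states together and adding states until the couplings settle.

Turn on STS_GMH in the same job for a nearly free generalized Mulliken–Hush comparison, though it can share that two-state error. Then repeat with def2-TZVP, and with any bridge assigned to the other fragment. Agreement within a factor of two is respectable.

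Your ground-state geometries are a reasonable starting point, but check both phenothiazine folding conformers if accessible, plus a few linker twists. A nearly perpendicular minimum can give almost zero coupling, in which case report a Boltzmann-weighted root mean square value.

If the states remain badly mixed, fall back on constrained DFT configuration interaction, also in Q-Chem, which is best suited to the back transfer. Tell the referee that the absence of a resolved CT band prevents an experimental Mulliken–Hush estimate.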